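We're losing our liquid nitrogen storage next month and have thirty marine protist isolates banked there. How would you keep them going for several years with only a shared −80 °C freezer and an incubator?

I'd move the existing vials to the −80 °C freezer, make fresh stocks, and keep live cultures of any that store poorly. Thraustochytrids often last years at −80 °C, but many algae and flagellates decline within months. Ask another lab or a culture collection to hold a duplicate set in nitrogen, which is your best insurance.

- Revive each isolate now, while you still have nitrogen, and transfer the remaining vials on dry ice.
- Freeze about ten vials each using whichever protocol worked before. Otherwise, start with late exponential cells in 5 to 10% DMSO, cooled at about 1 °C per minute.
- Store them at the back of the freezer, with separate master and working boxes, and make sure the alarm reaches someone.
- Test recovery after a week, at three and six months, then twice yearly. Thaw quickly, dilute into fresh medium, and give phototrophs dim light initially. Regrow and rebank whenever recovery falls.
- Keep poor survivors in duplicate at the cool end of their range, often 15 to 18 °C, transferring every two to six weeks with light or prey as needed. Stagger the duplicates so one bad batch of medium can't kill both.

Keep each live culture until its frozen stock passes the six-month test.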